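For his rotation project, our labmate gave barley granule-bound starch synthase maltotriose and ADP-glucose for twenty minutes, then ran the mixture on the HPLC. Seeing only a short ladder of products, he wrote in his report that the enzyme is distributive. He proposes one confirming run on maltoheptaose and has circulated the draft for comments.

His conclusion covers only short chains. With longer incubation, expect a buildup at seven glucoses and then a shallow tail, because activity jumps and processivity apparently starts around eight. Maltoheptaose sits on that boundary, so it would settle little. He should test the threshold, which remains an inference, by following maltononaose alongside maltotriose until just before donor runs out. After measuring each length's subsaturating rate k, he can calculate distributive concentrations using dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Overlaying both series at equal glucose incorporation will show where long products outpace that prediction.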